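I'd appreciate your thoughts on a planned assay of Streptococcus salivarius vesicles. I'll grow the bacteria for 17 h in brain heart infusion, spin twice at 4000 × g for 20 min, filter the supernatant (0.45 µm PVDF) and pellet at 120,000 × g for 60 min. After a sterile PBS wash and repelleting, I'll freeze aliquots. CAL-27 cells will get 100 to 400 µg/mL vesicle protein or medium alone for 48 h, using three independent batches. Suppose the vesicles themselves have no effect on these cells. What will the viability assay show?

If this assay misled you, the cause would be something that travels with the vesicles and is missing from the medium-only wells. Live bacteria are one candidate, since a few survivors could multiply over 48 hours, acidify the medium or reduce a viability dye themselves. But S. salivarius cells are roughly 0.8 to 1 µm across and grow in chains. Two spins remove the great majority, and an intact 0.45 µm filter should retain the remainder. Survivors would then have to withstand freezing and any antibiotics in your culture medium, and do so across three batches. That is unlikely, and growth sufficient to matter would usually be visible. Plating an aliquot confirms sterility cheaply.

Broth carryover is another candidate. Lactic acid and other soluble components should fall roughly a thousandfold or more through pelleting and washing. Some brain heart infusion particles can pellet with the vesicles and inflate the protein reading, but there is little reason to expect that washed residue to change viability appreciably. Uninoculated broth processed identically would check this if an effect appeared.

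Finally, a dilute stock could mean replacing a lot of medium with PBS at the top dose. With a stock of roughly 4 mg/mL or more, that is at most 10%, which should matter little. If yours is weaker, match the PBS volume across wells.

I would expect viability close to 100% of the medium-only control from 100 to 400 µg/mL, with ordinary scatter and no consistent dose trend across your three batches.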